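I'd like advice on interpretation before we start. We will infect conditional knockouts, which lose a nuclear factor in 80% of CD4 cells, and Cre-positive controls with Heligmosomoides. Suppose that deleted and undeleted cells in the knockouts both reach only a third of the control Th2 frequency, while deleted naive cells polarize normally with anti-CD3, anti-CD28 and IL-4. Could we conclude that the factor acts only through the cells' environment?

A referee's first thought will be Cre toxicity, which your Cre-positive controls already account for.

My concern is that neither comparison is known to give cells a natural amount of a signal that they ordinarily make for each other. When few cells can provide such a signal, intact and defective cells may both stay idle. When it is supplied in excess, both may succeed. A real difference can disappear at either extreme.

In your knockouts, the undeleted fifth would probably be short of IL-4, although that explanation hasn't been tested directly. In the dish, added IL-4 may bypass a step that matters in the animal. The poor response of the escapers would suggest an environmental effect, but your word "only" could write off an intrinsic defect lying beneath it.

You would have to report the intrinsic question as open, because escapers that fail with the majority cannot answer it. To close it, put mutant cells in an animal where the response works. Rebuild irradiated CD45.1 mice with half CD45.1/CD45.2 control marrow and half CD45.2 mutant marrow, and infect no sooner than eight weeks later. Gate out host cells and compare the donors' GATA3+ IL-4+ frequencies mouse by mouse. Control donor cells should respond about as well as those in control-only chimeras, and if they don't, reduce the mutant share. Mutants that still lag have an intrinsic defect. Your environmental reading becomes the probable one if both donors respond normally.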